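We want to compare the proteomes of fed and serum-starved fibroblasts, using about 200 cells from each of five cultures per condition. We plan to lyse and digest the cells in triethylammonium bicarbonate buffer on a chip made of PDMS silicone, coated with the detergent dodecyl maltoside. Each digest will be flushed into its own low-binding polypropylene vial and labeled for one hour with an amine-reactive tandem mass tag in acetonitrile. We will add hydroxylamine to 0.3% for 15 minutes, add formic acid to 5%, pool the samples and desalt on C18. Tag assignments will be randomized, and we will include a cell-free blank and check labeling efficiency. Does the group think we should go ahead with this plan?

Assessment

Two hundred fibroblasts contain a few tens of nanograms of protein, so adsorption could remove a meaningful share of each sample. Bare PDMS is hydrophobic, but dodecyl maltoside masks that surface, and low-binding vials limit later losses. Pooling ten samples before desalting gives a few hundred nanograms, enough for a sensitive nanoflow instrument to quantify abundant and moderately abundant proteins.

PDMS can also take up small organic molecules, which might deplete a tag during labeling on the chip. Here the digests move into polypropylene before meeting either tag or acetonitrile, so that loss does not arise. Competition for the reagent is similarly unlikely. Triethylamine is a tertiary amine and cannot form a stable amide with the tag, while dodecyl maltoside has no amine. The buffer provides a suitable pH, and the efficiency check will expose incomplete labeling.

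Pooling could blur the comparison if active tags reached peptides from other cultures. However, 0.3% hydroxylamine is roughly 90 mM, ample to consume the remaining reagent in 15 minutes, and it is added while the mixture is still alkaline. Formic acid then neutralizes the bicarbonate and prepares the peptides for C18 without cleaving the labels. With ordinary loading at low acetonitrile content, peptides bind while salts pass through. Any retained detergent elutes late in the analytical gradient, after most peptides.

Starved cells may be smaller, giving less total signal for the same cell count, but routine channel normalization separates that overall shift from changes in composition. Five cultures per condition provide biological replication, and ten samples plus the blank fit within one multiplex of eleven or more channels. Randomized tags guard against channel bias, and the blank shows the background.

None of these concerns is likely to compromise the comparison, and the steps are chemically compatible in the order given. The group should go ahead as planned.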